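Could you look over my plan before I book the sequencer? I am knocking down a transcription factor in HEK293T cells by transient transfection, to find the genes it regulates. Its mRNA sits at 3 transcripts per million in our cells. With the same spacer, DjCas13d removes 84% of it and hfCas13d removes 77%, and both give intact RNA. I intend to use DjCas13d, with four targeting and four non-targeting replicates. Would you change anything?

Go ahead with DjCas13d. Enzyme choice becomes critical with abundant targets, which activate enough DjCas13d to cut bystander RNAs and shift hundreds of genes while rRNA looks intact. There, hfCas13d gives similar knockdown with far fewer changes. Your target, at 3 transcripts per million, is scarce, so either enzyme should do and the stronger knockdown can decide. Compare targeting with non-targeting samples as planned. Results between labs are mixed and no safe cutoff is established, so confirm in your reads that Cas13d transcript levels hold steady between the groups.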